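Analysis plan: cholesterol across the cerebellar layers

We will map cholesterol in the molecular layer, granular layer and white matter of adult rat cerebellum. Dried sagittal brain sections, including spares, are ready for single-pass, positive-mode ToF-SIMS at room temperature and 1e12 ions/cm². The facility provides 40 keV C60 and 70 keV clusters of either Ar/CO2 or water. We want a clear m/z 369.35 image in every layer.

We will start with water clusters of about 20,000 molecules, because grey matter must be visible. Low fragmentation does not justify choosing Ar/CO2, since counts also depend on ejection and ionisation, and the harsher C60 should outperform it here. Both can nearly lose grey matter, although C60 varies between laboratories. As evidence is limited, we will compare beams on spares at matched dose, averaging counts / (dose × area) across about five areas each in cortex and corpus callosum. We will accept a beam only if it also shows cholesterol in every cerebellar layer.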